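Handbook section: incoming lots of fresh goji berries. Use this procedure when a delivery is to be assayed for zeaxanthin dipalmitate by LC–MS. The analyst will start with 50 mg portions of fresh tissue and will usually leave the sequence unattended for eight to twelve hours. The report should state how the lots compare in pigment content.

1. Set the autosampler to 20 °C before anything else. Although carotenoids are customarily chilled, this ester's signal in goji extract sinks about a tenth per hour at 10 °C, penalizing lots late in the sequence. It stays level at 20 °C.
2. Extract with butylated hydroxytoluene, which appears to help stability. Workable amounts are 0.2% w/v in the first ethanol:hexane extraction and 0.1% in later hexane extractions. Dry the extract.
3. Redissolve it in 300 µL of methyl tert-butyl ether and 600 µL of ethanol. The ether markedly strengthens the ester's signal, but is no reason to skip step 1.
4. Prepare a tenfold dilution in that solvent mixture and inject it as well, because rich lots can saturate the detector.
5. Use amber vials throughout, since light destroys carotenoids.
6. Finish within about a day, the period for which these conditions are known to give acceptable stability.
7. Allow for scatter of roughly a fifth between consecutive days by placing lots that must be compared in the same sequence.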